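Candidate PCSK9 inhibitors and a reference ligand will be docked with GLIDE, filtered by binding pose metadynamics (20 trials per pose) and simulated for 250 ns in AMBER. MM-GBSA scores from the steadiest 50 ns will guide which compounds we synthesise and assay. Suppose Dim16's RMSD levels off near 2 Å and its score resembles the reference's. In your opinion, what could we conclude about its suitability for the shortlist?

Dim16 would deserve a place on the shortlist for synthesis and assay. The results would show that it has a plausible, persistent binding pose in the model and scores comparably to the reference, although its actual potency would remain to be measured.

The support comes from several complementary steps. Docking finds a pose that fits the site, and twenty metadynamics trials test whether that pose resists being pushed out of position. The unbiased simulation then lets the protein, ligand and water adjust. A ligand RMSD that levels off near 2 Å, measured after alignment on the protein, is consistent with modest relaxation into a maintained binding mode. A reference-like MM-GBSA score adds that the modelled interactions are similarly favourable under the same protocol.

One might ask whether 250 ns is too short, since Dim16 could shift or detach later. A run of this length cannot establish a residence time, and even useful inhibitors eventually dissociate. Its purpose here is to reject poor poses, which often drift within tens of nanoseconds. For limited sampling to mislead the selection, Dim16 would need a fragile pose that nevertheless survived both the full run and repeated metadynamics designed to dislodge it. That is possible, but nothing in these results points to it, and the reference is assessed over the same timescale. A longer run would be unlikely to change the decision, particularly when the next step measures activity directly.

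The scores should be read as a coarse ranking. MM-GBSA differences of a few kcal/mol are not dependable, and the steadiest 50 ns describes the settled pose, so similar scores do not imply equal affinities. That precision is sufficient for choosing what to make. I would synthesise Dim16 and assay it alongside the reference.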